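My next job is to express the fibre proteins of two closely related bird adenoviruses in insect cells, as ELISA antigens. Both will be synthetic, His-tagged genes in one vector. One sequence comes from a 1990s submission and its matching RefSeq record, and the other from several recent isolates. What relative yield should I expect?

Those two matching records are probably one observation, since RefSeq usually copies a submission. An error made once can travel through database, order form and plasmid with every comparison agreeing.

If the older fibre sequence has such an error, it might yield far less, and I'd wrongly label the natural protein difficult. Rhesus lymphocryptovirus gH is the precedent: a probable assembly error near residue 614 of its reference leaves the frame intact, removes a cysteine and cripples expression. One gene gives me grounds only for suspicion, but I can't forecast equal yields from relatedness.

I'll trace the older record and find an independent sequence, or have the gene read from source DNA. Then I'll go through both versions and several homologues position by position, looking for lost cysteines, new prolines and mismatches next to gaps. I'll order whichever version the independent reads and conservation both support.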